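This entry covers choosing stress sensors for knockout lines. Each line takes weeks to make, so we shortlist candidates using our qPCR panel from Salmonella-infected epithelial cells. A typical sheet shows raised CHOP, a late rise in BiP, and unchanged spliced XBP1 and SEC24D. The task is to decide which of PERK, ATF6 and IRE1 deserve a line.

The usual shortcut drops IRE1 when splicing is flat, but infected cells can lose the splicing ligase RTCB while IRE1 still signals to JNK.

1. Harvest with phosphatase inhibitors at 1, 4, 8 and 24 hours, because phosphorylation starts early.
2. Blot phospho-Ser724 and total IRE1. Divide infected phospho/total by time-matched mock phospho/total to correct for baseline.
3. Blot RTCB, since its loss might explain absent splicing.
4. Shortlist IRE1 if knockdown-verified phosphorylation rises reproducibly, because that indicates activity regardless of splicing.

Findings vary between labs, so check each cell line.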